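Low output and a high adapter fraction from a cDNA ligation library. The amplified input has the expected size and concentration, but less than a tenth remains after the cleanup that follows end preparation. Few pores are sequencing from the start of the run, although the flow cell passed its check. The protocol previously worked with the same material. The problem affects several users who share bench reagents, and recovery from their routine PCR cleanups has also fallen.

Your best bet is a bad shared cleanup reagent, either the SPRI beads or the wash ethanol, since routine PCR cleanups are also suffering. Losing over 90% of the cDNA leaves little for the adapter to ligate to, explaining both the empty pores and the adapter fraction.

Suspect the beads first. Freezing, dilution or repeated pipetting without resuspension can spoil a stock, so open a new bottle, warm it to room temperature and vortex well. Next is old or misdiluted ethanol, which washes DNA away. Make fresh 80% from an unopened stock.

To separate them, clean equal aliquots of a spare amplicon with all four combinations of old and new beads and ethanol, then measure by Qubit. Expect roughly 70 to 90% recovery. Keep the supernatants, because DNA left in the first one means binding failed. If all four are poor, replace the shared elution water, check the bead ratio and pipettes, and dry pellets for only about 30 seconds. A spin column will do after end preparation in the meantime, but not after ligation.

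Remake the library from about 200 fmol of cDNA (130 ng at 1 kb), and quantify before ligating and loading. Wash the ligated library with Short Fragment Buffer, as ethanol damages the motor protein. Your flow cell may be reusable after a wash and pore check.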